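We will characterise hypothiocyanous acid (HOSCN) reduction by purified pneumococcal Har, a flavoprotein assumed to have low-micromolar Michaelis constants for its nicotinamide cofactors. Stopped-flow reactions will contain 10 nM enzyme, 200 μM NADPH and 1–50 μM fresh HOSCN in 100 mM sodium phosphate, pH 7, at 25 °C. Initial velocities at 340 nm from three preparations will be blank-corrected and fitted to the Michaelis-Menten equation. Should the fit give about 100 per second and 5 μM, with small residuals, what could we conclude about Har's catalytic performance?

The fitted values imply a maximum rate of 1 μM per second, or about 0.006 absorbance units per second over 1 cm. The substrate range brackets the Michaelis constant well, and stopped-flow can capture the first second or so, before depletion matters much. NADPH at 200 μM is effectively saturating under the stated assumption.

Besides serving as substrate, HOSCN can decompose or oxidise enzyme thiols. However, fresh micromolar solutions change little over seconds, and the reaction with active-site thiols is part of normal turnover. Substantial inactivation would probably also depress the high-concentration points and spoil the fit.

HOSCN preparations also carry thiocyanate, the reaction product. Inhibition by it could lower both fitted constants without distorting the curve, but would require appreciable binding at the roughly tens to hundreds of micromolar carried over. Nothing here suggests such affinity.

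Phosphate promotes NADPH decay, but over hours, and the blank removes that background. Har might also pass electrons to oxygen, although this would need to reach several per second to matter, which is unlikely for this enzyme class.

Har can therefore be described as a fast, efficient HOSCN reductase, with kcat about 100 s⁻¹, Km about 5 μM and kcat/Km about 2 × 10⁷ M⁻¹ s⁻¹, at pH 7 and 25 °C with near-saturating NADPH.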